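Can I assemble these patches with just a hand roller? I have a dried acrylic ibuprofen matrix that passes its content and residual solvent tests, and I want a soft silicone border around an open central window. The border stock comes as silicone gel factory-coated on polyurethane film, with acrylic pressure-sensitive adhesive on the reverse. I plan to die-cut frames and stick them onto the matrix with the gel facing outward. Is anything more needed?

Most people would simply roll the frames on, and that is the right approach here.

Lamination becomes a problem when the cured face of a silicone gel has to grip an acrylic drug matrix. That bond is weak, so the gel can stay on the skin when the patch is pulled away. For that construction, you would spread uncured silicone on the thoroughly dried matrix and heat-cure it in place.

Your stock has acrylic adhesive on its reverse, which means the joint you are making is acrylic against acrylic. The manufacturer has already anchored the gel to the polyurethane, and that film separates it from your matrix. You have no silicone bond to form and nothing left to cure.

Cut the frames, remove the liner from the acrylic side, position them on the matrix, and roll with even pressure to exclude air. Leave the gel covered while you work, and allow any dwell time the supplier recommends. Then run your normal peel and release tests, using the window as the exposed area.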